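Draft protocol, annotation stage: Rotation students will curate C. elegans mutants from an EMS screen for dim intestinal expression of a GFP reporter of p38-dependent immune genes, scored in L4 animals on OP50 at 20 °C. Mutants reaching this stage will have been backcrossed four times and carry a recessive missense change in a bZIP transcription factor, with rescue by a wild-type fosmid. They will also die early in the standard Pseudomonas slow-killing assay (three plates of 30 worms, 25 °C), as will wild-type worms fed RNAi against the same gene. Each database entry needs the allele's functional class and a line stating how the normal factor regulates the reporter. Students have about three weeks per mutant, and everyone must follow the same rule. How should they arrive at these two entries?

The tempting rule is that a recessive, rescuable, dim mutant has lost an activator, so let's see whether your evidence forces that. A background mutation is unlikely after four backcrosses and fosmid rescue, so I accept the gene assignment. But recessiveness and rescue show only that the wild-type product prevails when both are present. They do not show that the mutant product is inactive.

That matters for a bZIP factor downstream of a kinase. Suppose it normally represses the reporter until p38 switches it to an activating state. A missense change that prevents the switch would leave a locked repressor, which wild-type protein could displace. That allele could be dim, recessive and rescuable, yet removing the protein would raise expression in the mutant.

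Does the matching RNAi result exclude this? It doesn't, because it measures survival. Worms lacking such a switch could fail to induce their defences and die early, just as worms with a locked repressor would. More killing plates would not separate them. You need to see what removing the factor does to the reporter itself, particularly in the mutant and when p38 is off.

So have every student feed RNAi against the gene to reporter worms in wild-type, mutant and pmk-1 null backgrounds, scoring L4 fluorescence at 20 °C against empty vector on the same bacteria. With a shared pmk-1 reporter strain, this fits three weeks. If knockdown dims the wild type and brightens neither other strain, enter loss of function and positive regulator. If it brightens the mutant, enter altered function with repressive activity. Describe the normal factor as a repressor relieved by p38 only if knockdown also brightens pmk-1 animals, and enter other patterns as unresolved. Confirm knockdown before trusting an unchanged signal. I am confident this rule is needed, although any given allele may prove a simple loss.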